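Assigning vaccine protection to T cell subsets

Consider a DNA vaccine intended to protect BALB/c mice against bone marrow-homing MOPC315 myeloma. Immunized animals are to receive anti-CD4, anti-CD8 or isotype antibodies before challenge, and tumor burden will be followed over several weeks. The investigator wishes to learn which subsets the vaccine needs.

Clear loss of protection, which CD8 depletion produces in this model, is informative. Persistently small tumors are ambiguous, because anti-CD4 itself appears to slow this myeloma in vaccinated mice and could thereby disguise the removal of protective cells.

The design should therefore test each antibody against its isotype in unvaccinated, challenged mice on the same schedule. Where growth slows, try transferring immune T cells, with and without the subset, into separate naive recipients before challenge. Because success is unproven here, pilot the transfer first. Call a subset dispensable only after excluding an offsetting action of the antibody.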